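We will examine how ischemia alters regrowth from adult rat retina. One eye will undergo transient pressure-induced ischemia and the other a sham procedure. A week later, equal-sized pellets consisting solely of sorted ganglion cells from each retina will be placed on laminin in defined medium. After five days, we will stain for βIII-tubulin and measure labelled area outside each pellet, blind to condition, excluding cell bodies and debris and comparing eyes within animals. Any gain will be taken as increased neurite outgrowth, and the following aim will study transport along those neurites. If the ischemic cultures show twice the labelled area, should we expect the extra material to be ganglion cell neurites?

My first question is what else could produce labelled material outside a pellet. In a retinal explant, ischemia activates Müller cells and astrocytes, which can migrate out and extend processes, and other retinal neurons can contribute fibres too. Even a neuronal marker would then leave some doubt about the source. Your pellets, though, consist solely of sorted ganglion cells, so those other cells are absent. Laminin and defined medium supply no new cells, and βIII-tubulin is abundant in ganglion cell neurites.

Next, could the ganglion cells themselves add area without growing processes? Injured cells might scatter from the pellet or fragment, but you exclude cell bodies and debris, and do so blind. Old axons are unlikely to contribute much, because dissociation and sorting shear off most processes. Injury can raise βIII-tubulin expression and make fine fibres easier to detect, and looser bundling or thicker fibres can also increase area. Those effects could make a doubling of area differ from a doubling of length, but the material being measured would still be neurites.

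Ischemia also kills some ganglion cells, so the survivors you sort may be a hardier mix of subtypes. Equal pellets largely take care of the starting amount, and the comparison within animals handles differences between rats. Selection would bear on why the ischemic cultures grow more, without changing what grows out of them. Likewise, adult ganglion cells can be hard to keep alive, but that threatens whether you get measurable outgrowth at all, and your question supposes that you do.

Yes, I would expect with good confidence that the extra material is ganglion cell neurites. Go ahead with the measurement as planned, and with the transport aim if you see that gain.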